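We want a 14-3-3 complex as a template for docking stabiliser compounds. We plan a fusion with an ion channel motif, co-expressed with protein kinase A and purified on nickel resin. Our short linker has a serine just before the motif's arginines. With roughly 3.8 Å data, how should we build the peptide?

Best answer: You're trusting a chemical treatment to make one change. Treatments also reach other susceptible groups, creating convincing impostors. In unbuffered plant extracts, for instance, mild acidity turns the precursor arogenate into phenylalanine, inflating the apparent amount.

Your kinase could likewise create an extra ligand, leaving you docking against a motif that isn't there.

Limited evidence suggests that it can phosphorylate a linker serine with downstream arginines, which 14-3-3 then binds backwards. So start from the conserved C-terminal tryptophan, checking symmetry mates, and count residues along the density to the phosphate. Build each feasible serine in both directions and refine identically. If they tie, model only backbone and phosphate, and get your template from a linker without serine or threonine.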